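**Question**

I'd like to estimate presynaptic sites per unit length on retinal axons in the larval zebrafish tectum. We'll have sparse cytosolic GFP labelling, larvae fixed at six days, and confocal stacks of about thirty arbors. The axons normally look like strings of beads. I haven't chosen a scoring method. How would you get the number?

**Best answer**

Counting beads is tempting, but it identifies things by appearance, and simple shapes usually have several sources. Gas detectors mapping radioactive grains, for example, also show hotspots at dust and air pockets, probably from electrical discharge.

Your false hotspots would be swellings without synapses, which would exaggerate connectivity. In mouse axons, swelling counts can include these and also miss synapses between swellings. Results vary between labs, and for your fish this is a suspicion to test, so don't import a mouse correction.

Count the beads, then match some of the same axons in volume electron microscopy. Measure what fraction of beads are synaptic (p) and, searching the shafts too, what fraction of presynaptic sites you detected (s). Multiply bead density by p/s. Without that calibration, call it varicosity density and show how the estimate moves across stated values of both fractions.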